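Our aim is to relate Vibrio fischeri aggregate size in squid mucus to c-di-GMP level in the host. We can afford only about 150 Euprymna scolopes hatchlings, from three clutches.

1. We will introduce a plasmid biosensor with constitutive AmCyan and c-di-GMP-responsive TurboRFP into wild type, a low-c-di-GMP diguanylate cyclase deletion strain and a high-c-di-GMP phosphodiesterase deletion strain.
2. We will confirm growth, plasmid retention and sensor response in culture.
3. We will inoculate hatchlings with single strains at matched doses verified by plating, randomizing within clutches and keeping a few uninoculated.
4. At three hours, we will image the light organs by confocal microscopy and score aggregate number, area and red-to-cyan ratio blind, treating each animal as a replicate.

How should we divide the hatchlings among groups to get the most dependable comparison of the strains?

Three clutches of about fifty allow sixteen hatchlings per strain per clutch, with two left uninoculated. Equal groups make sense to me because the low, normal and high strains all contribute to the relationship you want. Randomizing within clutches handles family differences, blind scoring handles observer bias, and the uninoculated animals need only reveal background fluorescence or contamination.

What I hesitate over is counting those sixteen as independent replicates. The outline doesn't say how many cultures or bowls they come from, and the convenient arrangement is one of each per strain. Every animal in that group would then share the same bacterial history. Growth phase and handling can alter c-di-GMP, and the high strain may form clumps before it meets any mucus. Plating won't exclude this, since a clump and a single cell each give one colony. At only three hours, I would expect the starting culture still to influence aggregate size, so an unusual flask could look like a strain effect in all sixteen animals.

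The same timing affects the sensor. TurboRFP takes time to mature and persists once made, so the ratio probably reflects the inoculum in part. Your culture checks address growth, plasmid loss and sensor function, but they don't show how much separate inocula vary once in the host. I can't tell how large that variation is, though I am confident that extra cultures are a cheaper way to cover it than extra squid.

Extra cultures would all share the sensor, however. Could it change the aggregates we are measuring? By design, the strain with the most c-di-GMP makes the most TurboRFP, so any burden from the reporter rises with the very variable under study. Normal growth in a flask does not show that cells aggregate normally in mucus. A size difference could therefore come from the sensor, and checking wild type alone would not clear the high strain.

I would make a second version of each strain carrying only constitutive GFP. From each clutch, assign ten hatchlings per strain to GFP and six to the sensor, spread across independent cultures, and leave two uninoculated. That gives thirty GFP and eighteen sensor animals per strain, with six blanks.

Take aggregate number and area from the GFP animals. Interpret the red to cyan ratio only where a strain's sensor aggregates match its GFP aggregates in size, number and compactness, looking hardest at the high strain. Where they disagree, report that its level in the host could not be measured reliably.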